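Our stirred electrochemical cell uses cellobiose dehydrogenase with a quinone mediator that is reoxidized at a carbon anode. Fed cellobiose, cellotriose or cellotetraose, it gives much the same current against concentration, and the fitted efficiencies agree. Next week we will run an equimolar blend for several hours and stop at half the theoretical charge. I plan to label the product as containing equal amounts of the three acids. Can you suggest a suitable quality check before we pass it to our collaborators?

Measure the three acids individually before writing the label. Charge counts total oxidation and cannot tell you which sugar supplied the electrons. Matching responses to separate sugars do not ensure equal shares in a blend, where longer chains may go first. Evidence for that is sparse, so let your own cell decide.

Run the blend and each single sugar in triplicate at your working potential and mediator concentration, keeping enzyme per reducing end fixed. Withdraw samples at the start and at about 15, 30 and 50 percent of the theoretical charge, stopping the enzyme immediately.

Resolve all six compounds by hydrophilic interaction chromatography with evaporative light scattering detection and separate quadratic calibrations. Each sugar and its acid should keep a constant sum. Otherwise, a hydrolase may be shortening the chains.

With f as the fraction oxidized, compute ln(1 − fA)/ln(1 − fB) for each pair and compare it with your efficiency ratio, considering both errors. Equal consumption gives one throughout. If the value changes during the run, test added acids. Label the product with the composition measured at your stopping point.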